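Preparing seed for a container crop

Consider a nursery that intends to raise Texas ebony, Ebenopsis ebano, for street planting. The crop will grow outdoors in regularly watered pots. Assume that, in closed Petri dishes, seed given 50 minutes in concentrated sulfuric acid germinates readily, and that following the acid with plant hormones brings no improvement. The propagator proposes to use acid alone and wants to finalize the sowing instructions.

A laboratory ranking is useful when it holds in the place where the crop is grown. It can fail for seed enclosed in a stony endocarp, where components that appear worthless in dishes may belong to the most successful treatment in outdoor soil. With such seed, a component should be dropped only after a comparison in production containers.

The species settles the present case. Texas ebony is a hard-coated legume for which dishes and containers are known to give the same answer: 50 minutes of acid is all it needs in either. The propagator can take the dish result at face value, and a parallel container test is unnecessary. Adding hormones would only add expense and handling.

The instructions are accordingly brief. Working with the usual protection for concentrated acid, treat the seed for 50 minutes, neutralize the residue and wash thoroughly. Then sow in draining pots and water on the nursery's normal schedule.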